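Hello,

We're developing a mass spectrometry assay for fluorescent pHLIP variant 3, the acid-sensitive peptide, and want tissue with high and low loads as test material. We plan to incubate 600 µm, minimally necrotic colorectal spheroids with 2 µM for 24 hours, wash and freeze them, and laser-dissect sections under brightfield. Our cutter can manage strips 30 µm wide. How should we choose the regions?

Reply:

Under brightfield you'd be using position as a proxy for load, and the obvious choice is outside for high and inside for low. Yet after prolonged exposure, the amount in a region can depend more on its ability to keep a compound than on its distance from the supply.

The acidic center is where this peptide inserts into membranes. Edge and center samples would thus rank opposite to their labels, and you might blame a perfectly good assay.

Your conditions give a moderate nonspecific rim about 50 µm deep, a trough at around 50-100 µm, and a much brighter core, probably because insertion leads to retention. So take the core for high and the trough for low, with the rim as an intermediate if you want one. Boundaries may differ in your line, so map fluorescence on an adjacent 5 µm equatorial section in 20 µm bins, and center the low strip on the minimum. Include spheroids given non-inserting K-pHLIP, whose cores should stay dark, to confirm that the central signal is specific.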